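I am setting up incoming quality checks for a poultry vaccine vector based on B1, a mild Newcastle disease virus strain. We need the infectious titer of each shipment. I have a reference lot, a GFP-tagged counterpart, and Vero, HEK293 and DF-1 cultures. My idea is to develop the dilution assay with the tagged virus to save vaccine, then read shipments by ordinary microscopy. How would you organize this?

Develop it with the reference vaccine itself. A reporter can produce obvious damage in cells where the real product is barely noticeable, leaving you rejecting sound shipments.

For the related LaSota vectors, adherent Vero in serum-free VP-SFM is the preferred start. HEK293 may offer only lone rounded cells and low titers, while DF-1 may stay visibly unchanged. That guidance is thinly supported and may not transfer to B1, so compare your three lines and candidate media on triplicate plates.

For Vero, dispense 15,000 cells per well in 100 µL of VP-SFM with glutamine. One day later, substitute 100 µL of vaccine diluted in tenfold series with 1 µg/mL TPCK-trypsin, using eight replicates and trypsin-only mocks. After four and seven days at 37°C, count wells showing aggregation or monolayer breakdown beyond the mocks.

Calculate TCID50/mL = 10^(x + S + 0.5), with 10^−x the final wholly positive dilution and S the total of positive fractions starting with that dilution. Adopt whichever condition combines unmistakable early damage, healthy mocks and the highest titer.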